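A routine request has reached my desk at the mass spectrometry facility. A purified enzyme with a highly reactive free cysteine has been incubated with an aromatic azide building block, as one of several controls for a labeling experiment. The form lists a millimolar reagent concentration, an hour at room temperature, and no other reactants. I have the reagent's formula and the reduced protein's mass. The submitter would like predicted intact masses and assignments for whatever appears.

I am tempted to copy down the starting mass, since nothing here can click. But the thiol is itself a reaction partner for an aryl azide, and an hour can be enough at this concentration.

Calling the reduced mass M and the average azide mass A, I will predict M for surviving protein, M + A − 28.01 for the sulfenamide left after nitrogen departs, and M − 32.06 for sulfur loss. I do not expect the azide to survive in the adduct. My processing range must reach below M, and I must avoid confusing sulfur loss with dehydroalanine at M − 34.08.

I will request vehicle-only and thiol-blocked samples, which should lack both new peaks. I will also try milder ionization. If the light species declines as the adduct increases, it is probably a fragment and should count toward modification.

I cannot promise proportions without a time course. Support comes from one unusually reactive cysteine and one azide, so I will not extend this prediction to alkyl azides, ordinary cysteines or micromolar labeling.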